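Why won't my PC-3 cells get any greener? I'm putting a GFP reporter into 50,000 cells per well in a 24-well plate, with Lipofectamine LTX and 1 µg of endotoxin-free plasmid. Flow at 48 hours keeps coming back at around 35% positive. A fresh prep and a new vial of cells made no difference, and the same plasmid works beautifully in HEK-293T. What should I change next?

Cut the DNA to 0.1 µg and keep the full amount of lipid. Use 2.75 µL LTX in every well and run 1, 0.5, 0.25, 0.1 and 0.05 µg in triplicate. Don't pad the mixes with empty vector, as it could bring the problem straight back, although that hasn't been tested.

The natural instinct is to add plasmid, but PC-3 usually takes up plenty. Unlike HEK-293T, it has strong DNA sensing, and the excess probably sets off defenses that block expression. With much less DNA, you may well get a clear majority of green cells.

Check percent positive, brightness and live cell number on days one and two, then settle on the smallest dose that stays on the plateau. IFNL1 qPCR, with a lipid-only well for comparison, will show whether the immune response eases too.

The evidence covers only one reporter and reagent, and the changed lipid ratio might explain some of the gain, so trust your own series. If you still need more, try keeping serum present or switch to electroporation.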